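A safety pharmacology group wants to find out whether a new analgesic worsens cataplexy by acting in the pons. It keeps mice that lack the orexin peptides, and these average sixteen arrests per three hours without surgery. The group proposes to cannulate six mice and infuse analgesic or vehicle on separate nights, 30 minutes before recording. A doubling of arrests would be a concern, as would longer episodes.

**1. How many arrests should the group expect on vehicle nights?**

It should provisionally expect 0.8, or 5% of sixteen, with around half the nights yielding none. Implanting a pontine cannula and infusing just before recording can almost abolish arrests. Even halving the baseline would be far too optimistic, and intraperitoneal saline controls are no guide because they remain near normal.

This expectation comes from sparse evidence in mice lacking the receptors, so it must be checked in this line. Record pilot animals while intact, once recovered but uninfused, and after vehicle. That shows which stage causes any loss. Then substitute the observed vehicle rate.

**2. Can six mice reveal a doubling?**

They probably cannot. A crossover with 80% power and a two-sided 5% test requires n = 7.85 × [1/m + 1/(Rm)] / (ln R)². R is the rate ratio, and m is the vehicle count expected from one mouse over all its sessions. With R = 2 and m = 0.8, the answer is 31 mice. Checking 2% and 10% of baseline gives 77 and 16. Five sessions per treatment would bring m to four and n to about six, but extra variability raises that, so run a negative binomial simulation on the pilot data.

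Give every mouse both treatments in randomized order, spaced by four or five days. Showing protection would be harder still and would first require more vehicle arrests. Habituation, longer recovery, remote infusion and palatable food are untested possibilities.

**3. How should the outcome be judged?**

Compare analgesic with vehicle within the implanted mice, and display preoperative counts too. A rise that remains under sixteen may partly reflect relief of the procedure's suppression. Check wheel running and inactivity for general effects. Treat duration separately, remembering that the mean of N roughly exponential durations has a relative standard error near 1/√N. Five vehicle arrests give about 45%, far too imprecise to declare episode length unaffected.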